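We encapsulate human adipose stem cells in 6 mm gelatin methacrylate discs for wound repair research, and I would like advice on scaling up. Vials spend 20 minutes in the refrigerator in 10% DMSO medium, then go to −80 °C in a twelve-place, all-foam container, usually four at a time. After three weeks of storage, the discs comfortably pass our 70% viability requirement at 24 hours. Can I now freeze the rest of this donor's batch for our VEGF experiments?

Four vials in plain foam have very little thermal mass, so your discs may be cooling faster than you intend. An advertised 1 °C/min can conceal a roughly threefold spread in cooling time between containers.

Hold back the donor batch. Run three blanks plus a fourth vial carrying a low-temperature thermocouple, all at your working volume, with the lid sealed. Include the refrigerator step and record every two minutes until the reading settles. Do this four times. The fall from −10 to −40 °C should last about half an hour, and arriving at −80 °C within an hour is a warning. If it runs fast, add thermal mass or switch containers, then retest and standardize the arrangement.

Your 70% requirement can be met by cells that will soon stall, release little VEGF or die. Follow a few thawed discs and unfrozen partners at 24 and 96 hours, measuring death, spreading, VEGF and total cells. Calculate totals as density times disc volume, since shrinkage mimics growth. The evidence is too narrow to condemn every foam container, so keep yours if both checks are satisfactory.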